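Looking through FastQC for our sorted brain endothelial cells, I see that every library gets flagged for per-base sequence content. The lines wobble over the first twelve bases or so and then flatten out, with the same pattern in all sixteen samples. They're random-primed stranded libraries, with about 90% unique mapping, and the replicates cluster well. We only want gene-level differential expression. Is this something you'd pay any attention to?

No, I wouldn't worry about it. This is the normal signature of random-primed RNA-seq. Priming isn't perfectly random, so reads preferentially start at certain sequences, which skews base composition over the first twelve or so positions. FastQC expects an even composition throughout and therefore flags nearly every library made this way.

The bias is the same in all sixteen samples, so it largely cancels when you compare each gene between groups. Your 90% unique mapping and well-clustered replicates also suggest good libraries.

There's no need to trim those bases. They are generally real transcript sequence, and removing them shortens the reads without changing which fragments were captured.

Go ahead with counting and DESeq2 or edgeR, making sure the strandedness setting matches your kit. For dUTP libraries, that is reverse stranded (-s 2 in featureCounts).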